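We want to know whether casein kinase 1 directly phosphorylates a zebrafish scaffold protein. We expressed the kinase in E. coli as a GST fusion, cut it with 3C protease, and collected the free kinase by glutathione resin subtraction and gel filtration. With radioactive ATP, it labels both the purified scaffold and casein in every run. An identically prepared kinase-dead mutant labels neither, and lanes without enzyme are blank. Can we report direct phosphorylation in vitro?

A radioactive band records the activity of whatever was put into the tube, so its meaning follows from what the enzyme preparation contained. As a rough accounting, write:

Candidate signal = background + independent contaminant activity + intrinsic kinase activity + tag-enabled activity.

The last term matters when the enzyme is assayed as a GST fusion. Such a preparation can label a protein that the free kinase does not, while treating its established substrate normally. Mutating the active site removes both of the last two terms, so the mutant cannot separate them. In that situation, you would have to cleave or swap the tag and compare both substrates across the forms.

Here, GST was cut off and separated from the kinase before any reaction was run. The bands already come from untagged enzyme, so the last term drops out and no tag comparison is needed. The ordinary controls resolve the remaining terms.

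1. Subtract the lane without enzyme from each reaction. This removes background, including any labelling by a kinase carried in with the scaffold. Your blank lanes show that this term is negligible.
2. Examine the kinase-dead lane. A contaminating enzyme acting independently should also appear in an identically purified mutant preparation. That lane is blank too.
3. Confirm that casein is labelled, which shows that the enzyme and reaction conditions work.
4. Align the radioactive band with the scaffold on the stained gel, as usual, to distinguish it from kinase autophosphorylation.
5. To state an efficiency, work in the linear range and divide the background-corrected scaffold signal by the background-corrected casein signal, using matched molar concentrations, times and exposures.

What remains is intrinsic activity. Go ahead and report that purified, untagged casein kinase 1 directly phosphorylates the scaffold in vitro. Whether it does so in the fish requires separate experiments.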